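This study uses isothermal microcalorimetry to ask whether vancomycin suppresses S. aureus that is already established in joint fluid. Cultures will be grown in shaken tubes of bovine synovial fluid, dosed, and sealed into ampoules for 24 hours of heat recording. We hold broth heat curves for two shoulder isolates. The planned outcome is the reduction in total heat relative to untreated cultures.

The usual choice would be to dose at a fixed cell density, but that leaves aggregate size uncontrolled. Infected joints contain microscopic aggregates or visible clumps, which may respond differently. We will therefore shake 10^5 CFU/ml at 37°C and 200 rpm, dosing one series at 5–30 µm (about 6 hours) and another once clumps are visible (about 9 hours). Because timing varies between laboratories, pilot imaging of each isolate and fluid lot in our tubes will fix those hours. Heat suppression will be estimated separately for both sizes before any general claim.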